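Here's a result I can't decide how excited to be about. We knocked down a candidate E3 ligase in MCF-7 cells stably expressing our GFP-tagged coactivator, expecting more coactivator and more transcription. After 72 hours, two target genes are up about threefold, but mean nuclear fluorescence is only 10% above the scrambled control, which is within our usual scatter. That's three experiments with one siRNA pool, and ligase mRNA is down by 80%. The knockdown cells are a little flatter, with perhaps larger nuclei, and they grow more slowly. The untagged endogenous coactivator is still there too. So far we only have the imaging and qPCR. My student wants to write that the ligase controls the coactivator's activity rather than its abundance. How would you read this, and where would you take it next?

I'd be interested, but it's too early to claim activity rather than abundance. Mean fluorescence reflects concentration, so 10% brighter in nuclei with 30% more area would be about 40% more signal. The endogenous protein is also invisible here, and may respond more than an overexpressed fusion. Meanwhile, flat, slow cells suggest arrest or stress, which could raise those genes indirectly.

I'd work in this order:

- Reanalyse the existing images for nuclear area and background-subtracted integrated intensity, ideally from summed stacks.
- Blot with an antibody against the coactivator to see both forms, loading equal cell numbers. Include parental cells, and check ligase protein and p21. Reprobe for GFP, since any free GFP (about 27 kDa) would still fluoresce and could mask a change in the intact fusion.
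- Repeat with two independent siRNAs at 24, 48 and 72 hours, adding unrelated genes and two reference genes. Induction before the cells change shape favours a direct effect, and siRNA-resistant rescue would establish specificity.
- Co-deplete the coactivator to see whether induction needs it.

If protein rises, measure turnover with a cycloheximide chase. If it stays flat and induction needs the coactivator, your student's idea earns promoter ChIP and rescue with wild-type versus catalytically dead ligase.

For now, I'd write: "Ligase knockdown increased two target transcripts about threefold without a clear change in mean nuclear GFP intensity."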